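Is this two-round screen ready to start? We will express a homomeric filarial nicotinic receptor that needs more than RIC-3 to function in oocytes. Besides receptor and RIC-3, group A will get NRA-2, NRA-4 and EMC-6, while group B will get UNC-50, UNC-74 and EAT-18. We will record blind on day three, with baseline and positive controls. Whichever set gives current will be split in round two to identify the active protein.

Look at the rule for reaching round two: a candidate advances only if its whole team succeeds. Such a search is efficient when teammates leave each other alone. When they act on the same target, they may suppress each other, and even a team made entirely of good candidates can be eliminated.

Group A is exposed to exactly this. It holds your three most promising helpers, which together can leave a filarial receptor with tiny, unreliable currents. They may interfere with assembly, although competition among the RNAs has not been excluded. Both sets could look negative while your controls behave perfectly, and the informative round would never happen.

Helper effects do not simply accumulate, and a negative set cannot rule out its members. Start with what would have been round two for group A, adding NRA-2, NRA-4 and EMC-6 separately to receptor plus RIC-3. Keep your controls and postpone group B. Use 12.5 ng of each cRNA in 50 nL, and record 12 to 15 oocytes per condition in one session with 100 µM acetylcholine. After confirming the strongest condition in a different batch, extend it by one protein at a time, and drop any addition that fails to increase the current.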